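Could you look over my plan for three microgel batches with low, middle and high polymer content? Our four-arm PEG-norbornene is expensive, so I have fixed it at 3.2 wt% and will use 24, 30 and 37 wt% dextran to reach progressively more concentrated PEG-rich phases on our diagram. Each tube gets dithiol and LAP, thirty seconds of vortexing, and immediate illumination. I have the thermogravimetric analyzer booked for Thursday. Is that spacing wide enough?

Those batches will probably have similar polymer content. Your diagram describes settled phases, whereas curing straight off the vortexer seems to capture a partly homogenized mixture. The concentration to vary is overall PEG.

1. Prepare 2.3, 3.7 and 5.2 wt% PEG, using smaller tubes to save material. You need this spread because pellet content changes less than proportionally.

2. Add enough dextran to put each well within the two-phase region, with the dextran-rich phase dominant. One shared tie-line is fine.

3. Illuminate after the same brief interval. Standing for half an hour or so can raise polymer content.

4. Wash, swell and pack all samples alike. On Thursday, divide each loss at about 350–425 °C by its wet mass. Expect roughly 1–2%, since pellets include water between particles.

5. Fit content = a + b × overall PEG, and interpolate your final recipes.

This behavior is documented for few formulations, so keep your 24 and 37% dextran tubes as a check. If their contents track the endpoints, your process may be nearer equilibrium. Even with matching contents, their different phase volume ratios may change stiffness.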